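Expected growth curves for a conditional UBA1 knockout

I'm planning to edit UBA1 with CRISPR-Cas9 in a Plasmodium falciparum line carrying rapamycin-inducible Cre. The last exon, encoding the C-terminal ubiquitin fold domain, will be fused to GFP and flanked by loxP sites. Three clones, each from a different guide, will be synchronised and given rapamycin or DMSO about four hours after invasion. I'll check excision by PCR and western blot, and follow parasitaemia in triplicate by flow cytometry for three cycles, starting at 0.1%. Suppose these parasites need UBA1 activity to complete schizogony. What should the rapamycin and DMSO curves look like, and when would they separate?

The timing depends mainly on how much working UBA1 remains when the parasites reach schizogony. Removing the ubiquitin fold domain should disable the enzyme, since that domain recruits E2s, but excision leaves previously made protein intact. If enough persisted, arrest could slip by a cycle. However, you are inducing very early, excision is usually largely complete within roughly a day, and most protein synthesis comes with the subsequent trophozoite and schizont growth. The small ring-stage pool would have to support a much larger cell, so failure in the first cycle is likelier. A western at about 36–44 hours will show whether full-length UBA1-GFP has gone.

Incomplete excision is the other consideration. A few percent of unexcised parasites would multiply normally and produce a late rise, but a large fraction would have to escape to obscure the initial separation. PCR on any outgrowth should show enrichment of the intact locus.

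Expect both curves to stay together near 0.1% for the first 40 hours or so, because parasitaemia only rises with reinvasion and arrested schizonts still count as infected cells. They should separate at the first reinvasion, about 44–48 hours after treatment, and be clearly apart by 55–72 hours. Assuming roughly five- to eightfold multiplication, the DMSO cultures should step up to 0.5–0.8%, then 2.5–6%, and then above 10% after a third reinvasion, unless you dilute them or the medium becomes limiting. The rapamycin cultures should produce few new rings and stay near 0.1% or drift towards the cytometer's background as arrested cells disintegrate, possibly with a small late rise from escapers. All three clones should behave similarly, and a smear just after the controls reinvade should show stalled schizonts with rapamycin and fresh rings with DMSO.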